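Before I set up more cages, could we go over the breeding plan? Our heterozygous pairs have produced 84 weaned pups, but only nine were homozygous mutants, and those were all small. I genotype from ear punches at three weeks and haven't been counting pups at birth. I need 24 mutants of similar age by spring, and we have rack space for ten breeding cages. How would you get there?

I'd fill all ten cages with heterozygous trios, if permitted, and mate them together. Nine of 84 is 11%, against 21 expected mutants, and their size suggests losses before weaning.

At that yield, 24 mutants takes about 225 weaned pups, and nearer 280 gives some margin. Twenty females might wean 100 to 120 per round, giving 11 to 13 mutants, so budget for two or three rounds.

- Use proven males and females aged two to five months. Leaving males in can produce litters three to four weeks apart, but check litter limits and overflow space.
- Count pups daily from birth, genotype any dead ones, and sample the rest around day seven by an approved method. About 25% mutants at birth means better care could help. A deficit already present suggests prenatal or immediate neonatal loss, requiring more matings.
- Provide breeder diet, extra nesting and gel or mash on the floor. Thin large litters after genotyping, and wean small mutants at four weeks with approval.
- Recheck some heterozygotes against known controls, especially runts, to exclude miscalls.

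Count back from spring by the study age plus about twelve weeks, and enroll in blocks with littermate controls. If all 24 must be born within a week or two, book IVF expansion or borrow space for about 50 females.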